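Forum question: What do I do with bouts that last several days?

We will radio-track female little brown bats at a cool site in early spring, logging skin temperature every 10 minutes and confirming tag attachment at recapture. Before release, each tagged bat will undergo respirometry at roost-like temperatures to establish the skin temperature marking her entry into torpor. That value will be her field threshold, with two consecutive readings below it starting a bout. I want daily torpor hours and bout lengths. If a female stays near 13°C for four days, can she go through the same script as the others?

Best answer: A hasty summary that threw out this female as an outlier would understate torpor in your colony, and one that restarted her bout each midnight would understate bout length. Keep her, and use the same script for everyone.

There is a real scoring problem with records like hers, but it belongs to a different way of setting thresholds. In wild female little brown bats at a cool site, some individuals read cold for days or until they leave in the evening. When "normal" is taken from the bat's most common field reading or her departure reading, it comes out cold, and the cutoff drops far enough that cold stretches score as normal. Even the 80th percentile of her readings sinks if she is cold persistently.

Your thresholds will be calibrated against metabolism before release. The field record plays no part in setting them, so four days at 13°C cannot lower hers at all. The ordinary procedure applies:

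1. Assemble each bat's readings in time order, using the records with confirmed attachment, as you planned.
2. Apply your usual completeness rule for daily totals, such as dropping days with more than 60 minutes missing.
3. Compare every reading with that bat's threshold from respirometry.
4. Mark each run of at least two consecutive readings below it as a bout, beginning at the first low reading and ending when she returns to the threshold or above.
5. For daily hours, count the readings within bouts on each day and divide by six. A day spent entirely below threshold gives 24 hours.
6. For bout length, let runs continue across midnight. Label any bout cut short by a gap or the end of tracking as a minimum length.
7. Summarize by bat, or include bat identity in your model, so that repeated days are not treated as separate animals.

Score her four cold days as torpor and include them in the results.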